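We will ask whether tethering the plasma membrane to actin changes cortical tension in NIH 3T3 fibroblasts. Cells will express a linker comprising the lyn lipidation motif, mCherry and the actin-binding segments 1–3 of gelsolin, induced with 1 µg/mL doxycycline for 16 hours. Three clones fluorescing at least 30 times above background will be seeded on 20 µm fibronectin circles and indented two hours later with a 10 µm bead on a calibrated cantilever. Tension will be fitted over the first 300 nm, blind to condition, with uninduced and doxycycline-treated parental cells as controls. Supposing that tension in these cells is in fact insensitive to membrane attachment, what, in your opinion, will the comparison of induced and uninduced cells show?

If I imagine finishing with a convincing tension difference, clean controls and a false conclusion about tethering, which step would be responsible? The parental cells cover doxycycline, and the uninduced cells cover clonal background. Neither separates attaching actin to the membrane from anything else the protein does to actin.

That takes me to the binding module. Gelsolin segments 1–3 are the severing half of the protein, and they also cap barbed ends and bind monomers. Without the regulatory C-terminal half, they work without needing calcium activation, much like the fragment that caspase releases during apoptosis. The lyn motif would concentrate this activity right beside the cortex.

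Could the effect be too small to matter? Membrane PIP2 can inhibit gelsolin, and fluorescence at 30 times background doesn't give me a concentration. Still, a few cuts can greatly shorten a filament, and these are strongly expressing clones induced for 16 hours. I would not expect PIP2 to keep all that protein inactive. Simple occupancy of filaments can also change actin turnover, but that is minor beside severing and capping. Modest filament shortening can sometimes raise tension, so the direction is less certain than the disturbance, although sustained severing should break the connectivity that myosin needs to transmit force.

I therefore expect induced cells to show lower apparent cortical tension than uninduced cells, probably across all three clones and possibly with blebbing or poor spreading, even though attachment itself has no effect. The parental controls will look normal, making the result easy to misattribute to tethering. I would rebuild the linker with a non-severing binder, such as the utrophin calponin-homology domain, and compare it with expression-matched binder-only and lyn-mCherry controls. Phalloidin staining of the existing clones would be a quick first check for cortical damage.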